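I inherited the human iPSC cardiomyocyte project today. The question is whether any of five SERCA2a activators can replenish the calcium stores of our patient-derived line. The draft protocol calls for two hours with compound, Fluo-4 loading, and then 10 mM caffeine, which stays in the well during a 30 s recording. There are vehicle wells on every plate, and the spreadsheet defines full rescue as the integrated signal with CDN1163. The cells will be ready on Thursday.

An integral depends on both release and removal, so I need to separate them. In HL-1 cells, CDN1163 can prolong caffeine decay tenfold or more at high doses, although other activators raise the peak without doing so. Slower Na⁺/Ca²⁺ exchange is a possible, unproven explanation. If that happens here, my definition of full rescue would reward poor clearance, and even the reference peak might be inflated.

I don't know whether it carries over to human cells. I'll pilot the top CDN1163 dose, taking 10 s of baseline and one reading per second for three minutes.

Then every well gets two numbers. Amplitude is peak minus baseline, as a percentage of the plate's vehicle mean. Half-decay is the time after the peak needed to lose half that rise, or a lower bound if it never does.

I'll provisionally flag doses that double vehicle half-decay, revising that untested threshold once I know our variability. Only unflagged amplitude gains will count toward ranking, and hits will need ATPase confirmation. CDN1163 stays on the plate as a responsiveness check.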